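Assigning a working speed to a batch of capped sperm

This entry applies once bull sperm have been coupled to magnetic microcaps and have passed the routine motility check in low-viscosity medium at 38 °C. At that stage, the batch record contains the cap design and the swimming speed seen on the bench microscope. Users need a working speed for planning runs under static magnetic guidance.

1. Pencil in 1.6 times the bench speed for caps near 20 µm at 5–10 mT. Copying the bench value misses the extra advance per beat under guidance, which probably arises because restraining head yaw alters the tail's waveform.
2. Start at 5 mT, because doubling the field adds little speed.
3. Capture three seconds at about 500 frames per second, both with and without the field. The multiplier comes from sparse evidence and needs checking for each design.
4. Smooth the track over 0.1 seconds before calculating speed v, so that wobble does not count as travel.
5. Determine frequency f from tail bending and calculate v/f. This separates cavity effects, mainly on f, from field effects, mainly on v/f.
6. Cycle the field on one swimmer and inspect empty caps. A reversible gain without drift points to swimming rather than pulling.
7. Log guided progress along the intended route as the working speed, because spiralling makes path speed optimistic. Remeasure for other species, thicker fluids, narrow channels or other field strengths.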